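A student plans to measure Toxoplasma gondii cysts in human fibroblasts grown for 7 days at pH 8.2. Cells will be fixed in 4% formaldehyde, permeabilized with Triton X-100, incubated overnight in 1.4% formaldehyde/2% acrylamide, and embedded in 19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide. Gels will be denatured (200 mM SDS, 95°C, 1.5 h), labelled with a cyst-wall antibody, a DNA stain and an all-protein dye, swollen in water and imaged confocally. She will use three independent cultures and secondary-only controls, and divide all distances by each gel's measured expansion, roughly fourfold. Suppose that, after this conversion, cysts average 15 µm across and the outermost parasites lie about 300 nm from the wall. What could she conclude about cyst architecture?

The vulnerable step is dividing by the gel's expansion, which assumes that the cyst swells as much as its surroundings. Secondary-only controls and repeated cultures cannot test this.

Expansion requires the specimen's own cohesion to be broken. Hot SDS unfolds and separates most proteins, but the cyst wall is a dense, tough mesh rich in heavily O-glycosylated, mucin-like protein, notably CST1. This protocol cleaves neither those backbones nor their glycans. After seven days of differentiation, the wall is therefore likely to restrain swelling or tear, even while host cells expand normally.

The error could be large. If a cyst expanded only twofold in a fourfold gel, a reported 15 µm would really be 30 µm, and both values look plausible. Parasites swelling inside a restrained wall would also be pushed towards it, so the gap could not be rescued with a single correction factor.

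She could conclude that parasites lie within an antibody-positive wall, but neither measurement can be taken as native architecture, and both are probably underestimates. She should add a mucinase such as StcE before embedding, check that the wall epitope survives, and image the same cysts before and after expansion to confirm that wall, parasites and host nuclei enlarge equally.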